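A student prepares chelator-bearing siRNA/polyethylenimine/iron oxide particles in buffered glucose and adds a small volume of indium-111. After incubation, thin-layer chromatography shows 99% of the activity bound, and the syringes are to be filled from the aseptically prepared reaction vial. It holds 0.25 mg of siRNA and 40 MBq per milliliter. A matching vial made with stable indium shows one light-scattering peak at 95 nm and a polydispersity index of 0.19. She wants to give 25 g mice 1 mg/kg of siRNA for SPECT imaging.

**1. How do these measurements arise, and which material do they describe?**

Chromatography separates unbound metal from particle-bound metal, and the share of counts traveling or remaining with the particles gives the radiochemical purity. Light scattering estimates size from how quickly particles diffuse, while the polydispersity index describes the spread of sizes. One population with an index below about 0.3 is acceptable here. Both measurements describe the suspension at the end of labeling, which is also what the mice will receive.

**2. Does anything in her handling call for further processing?**

No, it does not. Trouble can arise when complexes held together by charge are desalted into PBS, for example on a PD-10 column. Contact with resin and weaker repulsion in salt may produce micron-scale aggregates, which can catch in lung capillaries. In that situation, one passes the pool through 0.22 µm PVDF and bases the dose on an assay of the filtrate.

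Her syringes, however, are filled from the reaction vial. The particles encounter no column and stay in buffered glucose, and the matching vial shows a suitable size after labeling. She can use the concentration she already has.

**3. How should she prepare and record each dose?**

First, she multiplies dose by body mass: 1 mg/kg × 0.025 kg = 0.025 mg of siRNA.

Second, she divides by the vial concentration: 0.025 mg ÷ 0.25 mg/mL = 0.10 mL.

Third, she finds the activity in that volume: 0.10 mL × 40 MBq/mL = 4 MBq, before correction for decay.

Fourth, she confirms that the animal protocol permits this volume and that the activity suits her scanner.

Finally, she assays the full syringe, injects, and assays the residue, noting each time. The decay-corrected difference is the administered activity against which she calculates organ uptake.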